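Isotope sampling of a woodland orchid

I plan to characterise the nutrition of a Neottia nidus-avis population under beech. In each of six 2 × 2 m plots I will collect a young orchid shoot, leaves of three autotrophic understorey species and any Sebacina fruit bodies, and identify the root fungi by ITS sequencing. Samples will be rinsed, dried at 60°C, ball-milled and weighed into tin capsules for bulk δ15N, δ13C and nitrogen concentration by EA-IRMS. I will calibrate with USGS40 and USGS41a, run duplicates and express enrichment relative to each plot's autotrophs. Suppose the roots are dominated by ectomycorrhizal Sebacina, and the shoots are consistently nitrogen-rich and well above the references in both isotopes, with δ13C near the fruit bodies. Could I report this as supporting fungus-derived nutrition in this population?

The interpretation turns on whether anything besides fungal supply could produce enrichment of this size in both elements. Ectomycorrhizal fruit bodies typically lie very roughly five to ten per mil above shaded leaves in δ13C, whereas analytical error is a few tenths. Shaded leaves will probably fall several per mil below USGS40, the lighter standard at about −26‰ in δ13C, but that short extrapolation should add little error beside the expected contrast.

Could the plant's own metabolism create or obscure the pattern? Non-green tissue tends to be one to three per mil heavier in carbon than leaves, and young shoots are often nitrogen-rich. Those effects can mislead when a claim rests on slight carbon enrichment or on nitrogen concentration alone. Metabolism can also shift individual amino acids differently, which matters when nutrition is inferred from the difference between two of them. Here, however, the measurements are of bulk tissue, and the shoots are well above their neighbours in both isotopes, with δ13C near the fruit bodies. That fact settles the worry, because a small tissue offset would neither reach the fungal carbon value nor explain strong nitrogen-15 enrichment as well.

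Three reference species in each of six small plots limit differences in light and soil, and sampling shoots avoids the fungal coils in the roots. Dominant ectomycorrhizal Sebacina also supplies the expected partner for this leafless orchid. The work should go ahead as planned, and those results could be reported as supporting fungus-derived nutrition in this population.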